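A mouse that has lost interest in a two-choice task picks the same side again and again. Such spells supply so many errors that an analysis of all trials suggests that mice repeat their mistakes, even though they tend to switch when paying attention.

A yeast culture with partly unprotected chromosome ends can also mislead. It grows at the normal rate because most cells are fine, while a minority carries exposed DNA that mutates readily. In both cases, a summary of the whole conceals what one subgroup is doing.

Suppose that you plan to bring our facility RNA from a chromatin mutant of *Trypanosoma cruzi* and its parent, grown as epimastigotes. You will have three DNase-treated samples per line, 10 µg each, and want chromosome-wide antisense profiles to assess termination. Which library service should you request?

An antisense profile also summarizes subgroups, namely whichever RNAs survive preparation. Polyadenylated antisense could be your attentive trials or damaged cells, outweighed by antisense that the mutation leaves alone. Unlike the inattentive trials, a constant background won't reverse the result, but it could reduce a real defect to apparent noise.

Our advice rests on limited evidence from bloodstream *T. brucei*. There, poly(A) selection reveals local peaks after base J loss, whereas rRNA depletion reveals a broad increase after histone H4v loss. Each largely misses the other's finding. Depletion probably loses the peaks beneath its 10–100 times greater baseline antisense.

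Whether your species behaves this way needs testing, so request both stranded services on aliquots of every sample. We will compare parental baselines and plot mutant-to-parent ratios separately for each, in 5 kb windows with 1 kb steps. Inspect both plots before calling termination normal.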